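When different things give the same reading, we usually report the one that we came looking for. Take magnetic resonance spectroscopy, which identifies tissue chemicals by peak position. A peak assigned to myo-inositol in the brain is probably mostly glycine in the mouse lumbar cord, where glycine is plentiful. The two nearly coincide, so carrying the brain's label over risks exaggerating myo-inositol.

Or take an enzyme with two iron atoms. A strong peak just below its X-ray absorption edge suggests that the iron-oxygen core has opened. Yet a closed core with uneven bonds can have the same calculated intensity. The physics differs from our first case, but again one number fits two explanations.

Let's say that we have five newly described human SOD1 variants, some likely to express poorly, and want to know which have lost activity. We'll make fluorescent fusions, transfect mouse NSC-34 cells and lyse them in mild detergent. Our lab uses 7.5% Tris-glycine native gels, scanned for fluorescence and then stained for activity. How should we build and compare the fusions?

Notice that the stain reports dismutase activity from any source, leaving position to supply the name. Anything running alongside our fusion will be booked to its account. Our glycine is the mouse's own SOD1, and the fluorescence scan will never show it. Its spillover should raise the weakest variants' scores most, so we could miss the very losses that we want to find.

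The spectroscopists must seek more evidence, but we can also move our signal. You might think that any tag adds enough mass, but native mobility also reflects charge and shape. As it happens, SOD1-EGFP runs too close to mouse SOD1 here for accurate densitometry, and SOD1-tdTomato is adequately resolved. So build tdTomato fusions, and use EGFP only for imaging and denaturing immunoblots. Load untransfected cells and inactive G85R-tdTomato alongside, require no clearing at the fusion positions in either, and leave the host band out of your measurement.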